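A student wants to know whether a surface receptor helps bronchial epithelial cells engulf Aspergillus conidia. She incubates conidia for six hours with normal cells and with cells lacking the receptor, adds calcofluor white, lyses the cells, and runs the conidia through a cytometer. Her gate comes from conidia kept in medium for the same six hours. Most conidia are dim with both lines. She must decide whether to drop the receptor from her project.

**1. The usual approach counts dim conidia as engulfed. What is its flaw?**

Conidia can stain weakly while still outside epithelial cells, probably because the cells arrest germination, although that explanation is unproven. Cell-free controls miss this effect even when time-matched, as do corrections based on them. Uptake can appear several times higher than it is.

**2. Can she dismiss the receptor?**

She cannot yet. If both lines make external conidia dim, a real difference in uptake could be hidden. She can check by seeing whether visibly external conidia in her cocultures stain brightly.

**3. Which measurement should decide?**

She should score position. She labels all conidia before infection, keeps serum constant, fixes the cocultures, and stains membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes). In orthogonal views of full-depth confocal z-stacks, only completely enclosed conidia count as internal. For each line, she scores 100–200 cell-associated conidia per well, with three wells in each of three independent experiments, and compares 100 × internal / (internal + surface-bound).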